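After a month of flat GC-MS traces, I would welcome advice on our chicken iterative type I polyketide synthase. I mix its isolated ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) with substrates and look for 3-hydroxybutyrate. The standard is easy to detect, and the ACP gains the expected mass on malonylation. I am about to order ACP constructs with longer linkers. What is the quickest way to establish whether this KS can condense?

Try *E. coli* holo-ACP alongside your present carrier before ordering anything. Malonylation does not show that a severed ACP works with the KS, and longer linkers may fail in the same way. A free-standing bacterial carrier can reveal the hidden activity. The precedent is a single bird synthase and the mechanism is unproven, so let product formation decide.

Confirm KS priming and both carriers' loading by mass spectrometry. For each 50 µL reaction, use 100 µM holo-ACP, 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Allow three hours at room temperature. Treat with 0.35 M KOH at 65 °C for 20 minutes, then acidify, extract with ethyl acetate, dry and silylate for GC-MS. Include no-KS and cerulenin controls.

If only the bacterial carrier gives KS-dependent product, your KS can condense. If neither does, check KR activity on each acetoacetyl-ACP and try the whole synthase, because fragmentation may have compromised the KS.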